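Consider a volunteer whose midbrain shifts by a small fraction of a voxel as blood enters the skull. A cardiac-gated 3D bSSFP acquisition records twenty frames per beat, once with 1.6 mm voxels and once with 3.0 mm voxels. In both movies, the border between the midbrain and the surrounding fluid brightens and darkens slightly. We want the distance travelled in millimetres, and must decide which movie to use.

Translation gives I(x,t) = I₀(x − u). After complex spatial filtering, reference phase minus current phase is Δφ ≈ gu, where g is the spatial phase gradient. Unrelated brightness fluctuations contribute an extra term ε, so phase-based optical flow returns

Δφ/g ≈ u + ε/g.

Blurring therefore need not shrink the answer. Mixing tissue with fluid may increase ε, while coarser structure lowers g per millimetre. This explanation is untested, but inflation can occur above about 1.8 mm despite equal matrices and physical smoothing.

Use the 1.6 mm movie, and judge any discrepancy between resolutions against a repeat acquisition.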